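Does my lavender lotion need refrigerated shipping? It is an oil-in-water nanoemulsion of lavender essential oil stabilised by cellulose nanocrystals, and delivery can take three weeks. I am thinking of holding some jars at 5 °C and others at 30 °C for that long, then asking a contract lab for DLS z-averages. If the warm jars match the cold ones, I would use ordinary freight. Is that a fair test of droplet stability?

Ask the lab for analytical centrifugation too, and have fresh lotion measured both ways as your baseline. Your present test could pass a product that is changing. Dodecane nanoemulsions stabilised by copolymer particles coarsen over weeks at an almost constant z-average, even as their polydispersity climbs about twofold. Your ingredients differ, but lavender oil has components that dissolve appreciably in water. If those migrate from small droplets to big ones, your lotion might coarsen just as quietly.

Send at least three jars per condition, and request volume-weighted distributions on shared axes, each with its mean and standard deviation. You are looking for movement towards larger sizes, a longer tail or a second hump that exceeds the differences between jars. If the lab has no suitable centrifuge, begin with DLS polydispersity and a microscope, which will only show droplets from about a micrometre upwards.

Should centrifugation and DLS agree, DLS with polydispersity will do for future three-week checks of this recipe. Book ordinary freight if the warm jars keep their original distribution, pay for refrigeration if only the cold ones do, and reformulate if both change.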